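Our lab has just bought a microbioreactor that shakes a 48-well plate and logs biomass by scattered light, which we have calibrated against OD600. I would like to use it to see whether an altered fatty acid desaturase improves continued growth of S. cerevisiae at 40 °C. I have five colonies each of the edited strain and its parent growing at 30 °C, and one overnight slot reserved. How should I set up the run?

Reserve a week and run seven consecutive 24-hour plates, each inoculated from the one before. In wells as in flasks, a heat advantage can be undetectable for the first day or two. Leftover enzymes and lipids from 30 °C are the suspected, unconfirmed cause, and frequent readings do nothing to dilute them.

Give each colony its own well at OD600 0.1, mix the strains' positions, limit evaporation, and verify that the liquid stays within 0.5 °C of target. Each day, note the final density and reseed a fresh, warm plate at 0.1. Pipette 0.1 × final well volume / measured OD600, which would be 50 µL in a total of 1 mL for a reading of 2.

Do not quit over early overlapping traces. Your delay may differ, so chart the daily endpoints and continue beyond seven plates if they are still moving. Then take each lineage's average endpoint from the last three plates and compare strains by a two-sided Welch's t-test. Trust a lead shared across lineages and days, and repeat at 30 °C to check that it is specific to heat.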